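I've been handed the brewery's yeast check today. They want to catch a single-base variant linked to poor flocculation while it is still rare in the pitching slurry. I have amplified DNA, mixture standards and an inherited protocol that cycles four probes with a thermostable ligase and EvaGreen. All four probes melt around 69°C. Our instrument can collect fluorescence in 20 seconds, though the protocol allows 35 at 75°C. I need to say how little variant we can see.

My instinct is to leave the spare read time alone, since the probes should have melted. But the ligase is still active, and fleeting pairings could become false templates for every later cycle. Even ten seconds might raise my detection and quantification limits about threefold.

I'll drop to 20 seconds, confirm the readings are stable, and order one shorter probe for each strand, melting at 65–67°C. Good efficiency won't reveal this background, and the explanation is only inferred, so I'll run standards and about 25 parent-strain samples at both timings before quoting a limit.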